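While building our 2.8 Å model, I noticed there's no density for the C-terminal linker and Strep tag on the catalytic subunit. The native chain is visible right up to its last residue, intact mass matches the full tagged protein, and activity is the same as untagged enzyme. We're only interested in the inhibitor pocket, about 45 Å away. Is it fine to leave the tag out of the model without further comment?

Yes, leave it out of the model. Linkers and Strep tags are usually disordered, and you should only build what the density supports. The intact mass shows that the tag is present, while the unchanged activity and the 45 Å distance give you no reason to think it affects the pocket. No further experiments are needed.

The only bookkeeping is at deposition, where you should give the full construct sequence, including the linker and tag. Those residues will be annotated as an expression tag and listed as unobserved. End the coordinates at the last residue you can see, rather than adding atoms at zero occupancy. Don't put a terminal OXT on that residue, since the real chain continues, and check that your building program hasn't added one.

It needs no discussion in the paper, though a routine sentence in the methods is customary, such as "The C-terminal linker and Strep tag were not resolved and were not modeled."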